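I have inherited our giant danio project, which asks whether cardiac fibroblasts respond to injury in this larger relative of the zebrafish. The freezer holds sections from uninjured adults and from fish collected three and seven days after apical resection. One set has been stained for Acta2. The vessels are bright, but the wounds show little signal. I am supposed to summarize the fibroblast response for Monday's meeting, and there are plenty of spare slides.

Most people would first count Acta2+ cells and conclude that the fibroblasts stayed quiet. I cannot rely on that, because it fails in resected zebrafish. Their fibroblasts become more numerous and induce postnb and fn1a/b with no detectable acta2 rise. Conversely, broad metalloproteinase inhibition brings extra Acta2+ cells that lack a col1a2 fibroblast reporter. That evidence is narrow and may not carry over to giant danio, so I must test it here.

My priority is to identify fibroblasts independently. I will validate probes for col1a2 and tcf21 on the spare slides, adding fli1a to distinguish endocardium, which can also express col1a2. Then I will compare fibroblast abundance, and postnb and fn1a/b within those cells, across the three groups. Those measurements will answer the activation question.

To learn what Acta2 marks, I will co-stain and classify about 650 nucleated cells per heart, omitting vessel-associated signal. Double-positive cells divided by all Acta2+ cells gives the fibroblast share.

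On Monday, I will say that interstitial Acta2 is sparse and that activation remains unmeasured.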